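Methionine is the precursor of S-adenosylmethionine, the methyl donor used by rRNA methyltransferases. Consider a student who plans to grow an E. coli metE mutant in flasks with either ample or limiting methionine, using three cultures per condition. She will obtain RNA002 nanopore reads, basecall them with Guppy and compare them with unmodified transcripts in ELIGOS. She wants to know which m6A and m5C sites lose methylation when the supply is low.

A missing call is informative only at a site the assay would otherwise detect. In at least one wild-type E. coli strain, this workflow calls 23S A2030 but misses methylated A1618, the three m5C sites and 16S m4Cm1402. Counting blanks could therefore make well-fed cells look depleted. Results are inconsistent between laboratories, so the student must check each site in her own cultures.

1. Process both conditions identically, and begin by treating every missing call as undetermined.
2. Find the limited sample's depth at each site, which must be at least 20 reads. Downsample each well-fed replicate to that depth and run it separately against the unmodified control.
3. Examine 10 nucleotides on either side, because signals can shift or spill over from other modifications.
4. Accept absence under limitation as a candidate loss only if every well-fed replicate gives a call that no neighbour explains. This step matters most.
5. Test candidate and undetermined m6A sites by SELECT qPCR in both conditions. Use 100 ng of total RNA and normalise to a nearby unmodified A. Score methylation when amplification is at least one cycle later than in unmodified or knockout RNA. Both sites are detectable, A1618 only just.
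6. Examine m5C with CHEUI. Require a stoichiometry difference of at least 0.1, an adjusted P of at most 0.05, and a probability of at least 0.9999 in native RNA and below 0.999 in the control. These settings recover 16S C967 and 23S C1962, while C1407 and m4Cm1402 need looser ones. CHEUI also responds to other cytidine modifications and adjacent bases, so it cannot establish chemical identity.

Limitation might remove only some methylation. SELECT has not been shown to detect that reliably, and a nearly normal nanopore error rate does not rule it out.

If A2030 passes step 4 and SELECT confirms the difference, the student should report reduced methylation there. If A1618 is uncalled in both conditions, she should set its ELIGOS result aside and assess it by SELECT.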